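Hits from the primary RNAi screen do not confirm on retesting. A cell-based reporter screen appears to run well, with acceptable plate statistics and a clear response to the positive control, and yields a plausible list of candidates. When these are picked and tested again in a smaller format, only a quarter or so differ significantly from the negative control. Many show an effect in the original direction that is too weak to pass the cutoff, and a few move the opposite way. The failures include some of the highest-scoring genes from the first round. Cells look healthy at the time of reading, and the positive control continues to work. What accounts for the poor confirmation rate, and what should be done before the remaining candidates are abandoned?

The likeliest explanation is regression to the mean, compounded by an underpowered retest. Top scorers are selected partly for favourable noise, so their effects shrink on repetition. Good plate statistics only show that the assay detects effects as large as the positive control. The many weak effects in the original direction suggest that some failures are real, modest hits.

Two other causes deserve checking. Positional artefacts would show as hits clustering by edge, row or plate, and call for rescoring, for example with B-scores. Weaker knockdown in the new format can be hidden by a potent positive control, so check a few targets by qPCR and reoptimise delivery if needed.

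Before abandoning candidates:

- Plot retest against primary effect sizes. Noise should scatter around zero, whereas real hits shift the group in the original direction.
- Repeat in at least three or four independent transfections, powered for about half the original effect, with randomised positions, mock-treated wells and several unrelated negative controls. Replace your original control if it alone is shifted towards the hits, since an off-target effect there can make real hits look weak.
- Judge effect sizes and confidence intervals from the new data alone.
- Test survivors with two or three independent reagents and a control reporter, then rescue the best, since off-target effects also reproduce.

If the effects remain too small to pursue, try a submaximal stimulus or CRISPR knockout. Drop genes when knockdown is good and the confidence interval excludes a useful effect.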